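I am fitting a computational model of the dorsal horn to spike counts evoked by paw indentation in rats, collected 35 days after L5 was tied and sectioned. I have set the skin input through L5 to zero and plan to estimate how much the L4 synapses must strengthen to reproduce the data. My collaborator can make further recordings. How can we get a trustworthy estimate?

Spike counts at this stage can arise from two inputs: spared fibers and L5 axons that have regrown around the suture. That detour can conduct from the sciatic nerve within two weeks and supply the paw within three to four. Setting it to zero could inflate your L4 estimate.

Ask your collaborator to inspect beneath the ligature, on its ventral side, for translucent or white regrowth under a dissecting microscope. Most importantly, obtain recordings immediately before and after freeing the stump and dividing it, with every outgrowth, at the old lesion. Last, verify that sciatic shocks evoke nothing in centrally cut L5 dorsal root filaments, 30–50 µm thick, across most of the root.

Fit the spared pathway to the recordings made after the cut. Allow background excitability to differ between conditions, because most spontaneous L5 firing may vanish too. If you can use only the existing data, call the parameter a combined afferent gain, since those counts cannot separate the two sources.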